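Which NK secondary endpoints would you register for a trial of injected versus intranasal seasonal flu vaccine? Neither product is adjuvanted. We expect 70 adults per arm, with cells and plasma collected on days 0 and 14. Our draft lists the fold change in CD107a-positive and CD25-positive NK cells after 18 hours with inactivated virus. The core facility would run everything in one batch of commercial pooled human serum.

I'd replace those endpoints, because they could look nearly flat in both arms despite a real effect. Pooled serum supports influenza-induced CD107a and CD25 on day 0, and neither shifts much after vaccination when the serum is constant.

Register a cellular endpoint first. This is the change in antigen-induced NK IFN-γ from day 0 to day 14 in your fixed serum, summarised by arm and cytomegalovirus serostatus. The average gain is mostly among seronegative participants.

Then register an antibody endpoint. This is CD107a with day 14 plasma minus CD107a with day 0 plasma, both tested on the same baseline cells. Split antigen and a six-hour culture are workable starting conditions. Plasma can raise CD107a after the injection, but expect no rise after the nasal vaccine, so don't pool the arms.

Findings are mixed across laboratories, so have the core pilot both assays on several donors, including protein G-depleted serum verified by anti-influenza ELISA. Use that run to fix the culture conditions, and write both endpoints into the protocol.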